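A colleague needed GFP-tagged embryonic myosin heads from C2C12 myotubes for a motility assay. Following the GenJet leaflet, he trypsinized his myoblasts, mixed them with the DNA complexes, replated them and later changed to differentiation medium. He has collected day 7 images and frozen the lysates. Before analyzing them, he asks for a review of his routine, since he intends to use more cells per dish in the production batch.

The step to change is transfection in suspension, which impairs fusion and leaves little myosin even with extra cells. He should grow the myoblasts to roughly 95% confluence and leave them attached. Each 35 mm dish should have its medium replaced with 200 µL serum-free DMEM, followed by 200 µL of complexes. After 20 minutes at 37°C, he should add 2 mL growth medium, then start differentiation 3.5 hours later. Experience with this schedule is narrow, so he should compare myotube formation and expression with his saved material before scaling up.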